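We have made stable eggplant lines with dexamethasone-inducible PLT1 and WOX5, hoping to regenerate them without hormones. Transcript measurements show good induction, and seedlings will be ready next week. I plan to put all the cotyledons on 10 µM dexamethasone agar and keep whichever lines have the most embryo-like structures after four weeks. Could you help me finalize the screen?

Plating on inducer and counting structures is the usual screen, but it could select lines that never give plants. In tomato, an eggplant relative, this treatment causes prolific growth that halts at the globular stage. A local source produces a sparser set of embryos that can finish developing. Eggplant may behave differently, so divide each line among dexamethasone agar, loaded beads and solvent-only beads.

For the beads, let 10 µl drops of sterile 1.6% alginate set in excess 1% calcium chloride. Bathe them in liquid Murashige and Skoog medium for over an hour, then in the same medium plus 10 µM dexamethasone. Put them on the upper side of cotyledons resting on plates without hormones or inducer. A two-hour load and a single bead are reasonable, though unoptimized, starting points.

Begin scoring at about a month, and grow any embryos with cotyledons on plain medium. Choose both your lines and your delivery method by cotyledonary embryos and rooted plants per explant. Even in tomato the evidence is only qualitative, so let those counts decide.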